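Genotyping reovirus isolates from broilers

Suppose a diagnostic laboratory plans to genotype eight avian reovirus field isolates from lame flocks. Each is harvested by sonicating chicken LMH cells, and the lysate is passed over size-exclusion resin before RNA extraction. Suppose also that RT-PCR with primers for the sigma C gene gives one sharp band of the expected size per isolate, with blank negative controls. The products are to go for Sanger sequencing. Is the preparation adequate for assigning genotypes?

The material going to the sequencer is a single, specific PCR product. A Sanger trace comes from a primer extending along that abundant template, so leftover chicken RNA takes no share of the output. The preparation is adequate.

The same lysates would need more care for whole-genome sequencing. Host nucleic acid survives the resin, and even after reovirus-targeted single-primer amplification, field isolates can give libraries in which only a few percent of reads are viral. That work calls for host rRNA depletion, with DNase treatment and cleanup, before reverse transcription. Here there is no pool of reads for host material to crowd, and the usual procedure applies.

1. Check the controls. The extraction blank and no-template reaction should have no band. A vaccine strain is a suitable positive control for showing that the reagents work.

2. Remove leftover primers and nucleotides from each product with a column, beads or an enzymatic cleanup.

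3. Measure the DNA concentration and dilute it to the sequencing provider's specification for that product length.

4. Submit separate forward and reverse reactions, each containing one primer. Add an internal primer if the reads will not overlap well.

5. Inspect the traces, trim the poor ends and primer sequences, and build a consensus. Resolve disagreements from the peaks themselves. Persistent double peaks in both directions may indicate a mixed isolate, which needs resolving before a genotype is assigned.

6. Confirm that the consensus is sigma C, align it with references of known genotype, and build a tree. Report the result as a sigma C genotype, since it does not describe the other segments.

Depletion would add roughly two hours without answering any need in this assay. Clean up the eight amplicons and send them for sequencing as planned.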